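Does a label mark only the cells it is named for? In zebrafish, one fluorescent reporter for the heart's pacemaker also marks cells of the heart's outer covering. In a certain double mutant these accumulate on and within the atrial wall, so the pacemaker appears enlarged when it is actually missing. Any tag named for its best-known site can hand that site the credit for cells elsewhere.

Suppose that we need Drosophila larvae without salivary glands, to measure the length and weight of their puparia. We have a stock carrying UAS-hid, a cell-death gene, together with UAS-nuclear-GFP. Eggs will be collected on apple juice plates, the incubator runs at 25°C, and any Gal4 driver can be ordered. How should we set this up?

A driver catalogued as gland-specific is our pacemaker reporter, and any unlisted tissue is the heart's covering. But stray fluorescence can be sorted out under the microscope, whereas stray killing loses the animal. AB1, C147, T155 and 34B give no surviving larvae with hid, probably through expression in vital tissues. We would get no puparia and might wrongly think the glands indispensable. Larger crosses are unlikely to help, so use a different driver.

1. Obtain GawB-derived hsp70-Gal4, which happens to be active in larval glands without heat shock.
2. Cross it to GFP alone, and confirm that only glands fluoresce in all three instars.
3. Cross it to the hid stock. Rear at 25°C and stay below 30°C even during handling, since heat can induce Gal4 everywhere.
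4. Feed fresh, moist paste of roughly equal parts dry yeast and water.
5. Confirm that glands are absent, but obvious in GFP-only controls, before collecting puparia.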